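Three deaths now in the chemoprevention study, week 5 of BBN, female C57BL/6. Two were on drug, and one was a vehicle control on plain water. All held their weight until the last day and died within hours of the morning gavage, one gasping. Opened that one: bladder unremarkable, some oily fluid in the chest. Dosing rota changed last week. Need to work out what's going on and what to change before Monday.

This is almost certainly gavage injury. Oily fluid in the chest points to esophageal perforation, with dosing into the airway or aspiration next. The control got neither drug nor BBN, and sudden deaths at stable weight just after a rota change fit technique.

First I'll match each death to the dosing log and ask whether needles, volume or restraint changed. Any remaining carcasses get opened: an esophageal tear with free pleural oil means perforation, while oil or froth in the airways means aspiration. Survivors need checking today for labored breathing, hunching and neck or armpit swelling, with affected mice euthanized and the vet told.

Before Monday, I'll have a trainer watch everyone dose, and only those signed off continue. We'll use 20 to 22 gauge flexible or ball-tipped needles, marked to the distance from mouth to last rib, with head and body in line. Any resistance means withdrawing and starting again. I'll aim for 5 mL/kg if solubility allows, delivered slowly, then watch for 15 minutes and recheck that afternoon. Dosers should be balanced across groups so that operator isn't confounded with treatment.

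If deaths continue in experienced hands, I'll send a fresh carcass to pathology, replace the vehicle batch and consider an amendment to dose in the diet. These three get reported as probable procedural deaths, and I'll recheck group sizes.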